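Joining one molecule to another can change the contacts that either makes. When protein variants are coupled randomly to dye-filled liposomes, a good receptor binder may give no signal, probably because it attaches poorly or faces the wrong way. The assay then describes the conjugate and misrepresents the protein.

Similarly, a tag tolerated by one small fungal protein can inactivate its close relative, although the tagged relative still travels to the right compartment. Nobody knows why. In neither case is the means of detection a neutral addition.

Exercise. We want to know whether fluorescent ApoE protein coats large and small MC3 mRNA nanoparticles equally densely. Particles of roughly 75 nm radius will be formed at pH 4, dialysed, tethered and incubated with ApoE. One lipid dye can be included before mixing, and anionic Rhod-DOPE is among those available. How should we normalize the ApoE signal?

Solution. The denominator will come from a conjugate, whose added bulk or charge may alter how it packs. As with the proteins, being present does not prove normal behaviour. If lipid dye fills the particle, an evenly dense coat will appear half as dense at twice the radius, suggesting a false preference for small particles.

Premixed Rhod-DOPE produces this error. Its signal follows volume and keeps a nearly fixed ratio to mRNA, probably because protonated MC3 captures both anions in the core. Divide ApoE intensity by that of a labelled PEG-lipid, which follows area, recording the lipid signal before adding ApoE because PEG-lipid can be shed during incubation. First size the particles by scattering, treat cargo-free ones separately, and confirm that lipid brightness rises as radius squared.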